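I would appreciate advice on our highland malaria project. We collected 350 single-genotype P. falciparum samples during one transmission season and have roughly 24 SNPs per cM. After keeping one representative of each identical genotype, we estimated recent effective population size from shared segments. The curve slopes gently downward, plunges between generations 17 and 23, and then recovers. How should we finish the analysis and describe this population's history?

Look first for siblings still in your sample. Sum each pair's identity-by-descent segment lengths and divide by the genome's map length. Siblings often score 0.25 to 0.5, so they survive the removal of identical genotypes.

They matter because segments inherited from an ancestor less than 1.5 generations ago can contribute to an IBDNe plunge around generation 20, however good the caller. The position of an artifact need not match the age of the segments behind it. Continue as follows.

1. Use hmmIBD on the phased haploid genomes. If you must use another caller, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates. It may still miss short segments.

2. Hold the length threshold near 2 cM. Siblings' long segments easily pass 4 cM, and the higher threshold makes older estimates less certain or too low.

3. Generate a smooth population history matching your sample count, recombination rate and SNP density. Use the saved genealogies to flag true segments under 1.5 generations old, plus any calls overlapping them in the same pair.

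4. Fit four curves, using true and called segments with and without the flagged ones. Improvement in the true set measures the relatives' contribution, while gaps between true and called sets reveal calling error. Removal can eliminate much of the dip.

5. Because real segments cannot be flagged by age, drop one member of each pair above, say, 0.5, 0.35, 0.25 and 0.2, refitting each time. Calibrate this unvalidated substitute in the simulations, since heavy pruning can exaggerate recent size. There is no established correction factor.

Experience elsewhere is mixed, and the supporting simulations omit genotyping error and explicit life-cycle inbreeding, so check your four curves before accepting this explanation.

Describe the gentle decline, noting that the plunge may reflect close relatives. Even if it persists, a dated bottleneck or recovery requires outside evidence.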